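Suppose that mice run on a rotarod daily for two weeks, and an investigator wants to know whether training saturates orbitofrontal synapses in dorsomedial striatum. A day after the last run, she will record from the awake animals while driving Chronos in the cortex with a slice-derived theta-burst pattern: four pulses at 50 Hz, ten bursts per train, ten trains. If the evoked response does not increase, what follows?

The argument uses a standard challenge as a probe, outside the conditions that made it standard. Failure to respond reveals something about a subject only if the challenge still works in the new setting, and that cannot be taken for granted.

Here the probe is theta-burst, and the new setting is the awake mouse. Synapses already at their ceiling would give a flat record, but so would ordinary synapses given an ineffective train. The investigator could report that training had strengthened a connection that it never touched.

Saturation therefore does not follow. Although slice protocols succeed in some laboratories' awake preparations, results are mixed and the reason is unknown. The little evidence for this projection indicates that neither theta-burst nor 5 Hz appreciably alters it, while five minutes of 60 Hz strongly depresses it. The closeness of 50 to 60 Hz is no guide, since the protocols differ in pattern and deliver 400 and 18,000 pulses respectively.

She should first test theta-burst in untrained mice, recording for half an hour before and after, against time-matched animals receiving only test pulses. A separate 60 Hz group provides a positive control for depression. If untrained mice do not potentiate, she must find a protocol that does potentiate them before testing for saturation.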